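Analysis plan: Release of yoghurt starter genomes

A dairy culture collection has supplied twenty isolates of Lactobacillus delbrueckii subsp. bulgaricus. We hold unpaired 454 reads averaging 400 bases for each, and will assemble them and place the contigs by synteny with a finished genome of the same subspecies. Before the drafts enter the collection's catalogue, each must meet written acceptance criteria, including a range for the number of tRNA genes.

The range will be based on what this pipeline can recover. The finished genome's count would reject sound drafts, since long repeats interrupt assembly and synteny placement can discard short contigs. In E. coli K-12 this costs about half the tRNAs. The fraction for our organism is uncertain and will be estimated as follows.

We will run one predictor on the reference and on the placed sequence of each isolate. From the reference total we will subtract every tRNA in an rRNA operon and every tRNA in a repetitive tandem array of about 400 bases or more. Whole arrays will be subtracted, because they tend to vanish instead of shrinking to one copy per gene. This approximate figure will be refined by checking which loci meet our contig breaks. The acceptance window will then be centred on the median of several trusted, identically processed drafts.

Outliers will undergo reference alignment, with attention to isolated tRNAs absent from unique sequence. Losses at shared repeat breaks will not trigger extra sequencing, as added coverage cannot bridge them.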